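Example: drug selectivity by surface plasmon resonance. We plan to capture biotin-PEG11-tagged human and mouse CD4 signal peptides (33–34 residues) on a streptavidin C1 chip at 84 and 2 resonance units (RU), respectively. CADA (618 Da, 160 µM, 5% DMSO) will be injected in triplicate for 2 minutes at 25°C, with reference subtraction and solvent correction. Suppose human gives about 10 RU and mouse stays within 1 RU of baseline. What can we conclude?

The SPR response is proportional to bound mass, so first work out the largest signal each surface could give. For one-to-one binding, this is approximately the captured peptide response multiplied by the ratio of drug mass to peptide mass. A peptide of 33–34 residues with its biotin-PEG11 tag weighs roughly 4,500 Da.

For the human surface, the maximum is about 84 × 618/4,500, or 12 RU. A corrected response of 10 RU is therefore a plausible size for binding to most of the captured peptide.

For the mouse surface, the maximum is about 2 × 618/4,500, or 0.3 RU. Even if CADA occupied every mouse peptide, the trace would stay within 1 RU of baseline. Binding exactly as strong as the human binding would give just 10/42, or about 0.24 RU, which is comparable to the noise and residual error after correcting for 5% DMSO. Triplicate injections cannot make up for that lack of capacity.

To compare the species, capture the mouse peptide at about 80 RU as well, and run a CADA concentration series over both surfaces, expressing each response as a fraction of its calculated maximum. A flat mouse trace would then be meaningful.

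The present result would support CADA binding to the human signal peptide, but it tells us nothing about binding to the mouse peptide, so we cannot conclude that the drug is selective.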